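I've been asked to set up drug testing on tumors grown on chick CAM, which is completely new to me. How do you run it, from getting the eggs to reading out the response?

The usual schedule is to graft on embryonic day 9, treat from day 11 and harvest on day 14 to 17. Check local rules first, since some places regulate embryos from day 14. I'd start with a drug-free pilot of two dozen eggs to learn the handling and your line's take rate.

Buy fertilized eggs from a hatchery, hold them at about 15°C for under a week, and let them reach room temperature. Incubate on their sides at 37.5°C and 60% humidity, with turning and no CO2, counting this as day 0. On day 3, wipe the shell sparingly with 70% ethanol and withdraw 2 to 3 mL of albumen from the pointed end, angling the needle away from the yolk. Cut a 1 to 2 cm window on top, seal with clear tape and stop turning.

On day 9, gently abrade the CAM near a vessel branch with a sterile swab. Add 1 to 2 million cells in 25 to 50 µL of 50% Matrigel, inside a silicone ring to keep them together. On day 11, photograph the grafts and randomize live eggs with established tumors.

Apply drug or vehicle topically in 10 to 20 µL daily, keeping DMSO at or below about 1%. Find the tolerated range in ungrafted eggs first. Intravenous injection is better when systemic delivery matters, but takes practice and costs more embryos.

At harvest, photograph the tumors, euthanize the embryos by your approved method, then excise, trim and weigh the tumors blind. Use weight as the main readout, backed by H&E, human-specific Ki-67 and cleaved caspase-3, because leftover Matrigel and chick tissue can pass for tumor. Luciferase imaging is better for flat or diffuse grafts. Record embryo survival and weight to separate efficacy from toxicity.

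Set about 20 eggs per group to finish with 10 to 12. Most avoidable losses come from drying, chilling and mold, so take out only a few at a time, reseal carefully and remove dead eggs daily.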